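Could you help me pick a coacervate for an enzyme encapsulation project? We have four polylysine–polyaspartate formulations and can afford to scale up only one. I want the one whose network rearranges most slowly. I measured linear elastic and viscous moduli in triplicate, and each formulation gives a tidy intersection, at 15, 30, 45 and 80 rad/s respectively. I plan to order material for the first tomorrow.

Your choice rests on intersections, which may reflect different motions in different formulations. When the fast conformational mode has over roughly a quarter of the network mode's viscosity, the inverse crossover lies nearer the fast time, so your ranking could be wrong.

Before ordering, fit each formulation's moduli jointly to two Maxwell components: G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with shared, nonnegative parameters. Scale up the one with the longest slow time τ₁, provided your sweep covers 1/τ₁. Bootstrap the replicates and treat differences within uncertainty as ties.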